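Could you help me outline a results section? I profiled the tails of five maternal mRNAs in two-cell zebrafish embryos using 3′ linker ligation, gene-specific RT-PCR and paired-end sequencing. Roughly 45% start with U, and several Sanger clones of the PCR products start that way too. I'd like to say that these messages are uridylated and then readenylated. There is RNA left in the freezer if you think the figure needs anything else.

Use that RNA before you write. Ligation-PCR can show abundant junction U that other methods barely detect, and your clones share its ligation and amplification.

1. Make ribodepleted, randomly primed RNA-seq libraries from the two-cell RNA. This is the deciding experiment. Aim for at least a few dozen reads crossing into each transcript's tail, enough to distinguish 45% from a few percent.
2. Check your original RT primer. Terminal thymidines select against U-ended tails, so those could not be counted fairly.
3. Verify the UTR boundaries against the genome in both datasets. Calculate the U fraction at each position using only tails that reach it.
4. For each transcript, compare the presence, frequency and placement of non-A bases, giving counts by method.
5. Where the enrichment repeats, confirm that individual reads show U followed by A, and then propose your model. Elsewhere, describe a potentially technical amplicon finding and leave out the mechanism.

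This discrepancy is thinly documented and unexplained, so don't rescale your percentage or assume that it is false.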